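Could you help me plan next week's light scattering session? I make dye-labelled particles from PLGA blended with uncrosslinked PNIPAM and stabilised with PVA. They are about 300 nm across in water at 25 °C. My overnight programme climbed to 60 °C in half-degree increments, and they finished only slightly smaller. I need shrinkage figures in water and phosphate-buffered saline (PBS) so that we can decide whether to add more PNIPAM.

Remeasure this batch with a direct jump from 25 to 60 °C before changing the recipe. With uncrosslinked PNIPAM, faster passage through the transition gives smaller hot particles. A sample that barely changes overnight might lose something like half its diameter in a jump. Waiting in water is unlikely to close that gap.

1. Start in water and keep the concentration fixed, since it can affect globule size. Take five readings at 25 °C, about 10 seconds apart. Check the volume distribution for a 10–25 nm peak, which suggests free polymer.
2. Go to 60 °C without stopping, at about 10 °C/min or faster. This matters most, so record the rate the liquid actually achieves.
3. Allow about 30 seconds, longer if readings drift in water, and take five more.
4. Cool to 25 °C and check that the original distribution returns. Complete three to five cycles.
5. Find the transition separately, with 1 °C steps from 30 to 36 °C, followed by 38, 40 and 60 °C. Expect a larger final diameter. The effective rate is the step size divided by the combined ramping, holding and reading time.
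6. If the programmes disagree, run continuous ramps from 0.1 °C/min to your maximum, returning to 25 °C between them. Fit hot diameter = a − b·log₁₀(rate). Evidence for this curve is narrow, so check that it suits your data.
7. Repeat the jump in PBS alongside a water control, and read promptly. Hot PNIPAM can aggregate for hours in salt, and precipitates may need prolonged cold storage to redissolve. How PVA-stabilised blends behave there is untested, so watch for upward drift.
8. Report 100×(1 − hot diameter/cold diameter), stating the heating rate, distribution weighting, medium and time since heating.

If even the jump does little, revisit the formulation. Particles low in PVA sometimes barely respond to direct heating.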